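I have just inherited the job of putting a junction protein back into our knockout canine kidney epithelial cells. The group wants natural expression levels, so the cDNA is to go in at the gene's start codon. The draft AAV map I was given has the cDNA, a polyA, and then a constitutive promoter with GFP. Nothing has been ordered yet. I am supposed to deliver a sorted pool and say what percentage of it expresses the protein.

What would green tell me here? It would tell me only that the donor is present. Worse, the reporter's promoter might shut down the native one just upstream, and I cannot rely on the polyA to stop that. I could sort a bright pool containing virtually none of my protein. The evidence comes from a single human locus, with the mechanism unproven, but changing the map now is cheap.

I will drop the internal promoter and order cDNA without its stop codon, P2A, GFP, WPRE and polyA, between arms of about 850 bp. I must check that the whole genome stays below about 4.7 kb. Now GFP is made from the same message as my protein. That requires the gene to be active when I sort, which it is in these cells.

I still need proof, so I will stain edited knockouts beside wild-type, unedited and donor-only cells. I will divide the background-corrected protein-positive fraction by the GFP-positive fraction, and sort only if that is near one and intensity resembles wild type. If it is low, junction PCR comes next.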